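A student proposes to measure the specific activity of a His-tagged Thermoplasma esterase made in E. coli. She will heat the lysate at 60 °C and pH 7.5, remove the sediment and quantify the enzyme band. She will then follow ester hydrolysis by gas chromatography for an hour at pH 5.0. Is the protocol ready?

The amount of enzyme is determined before a change of solvent conditions. Solubility need not carry across such a change, even after successful heating, possibly because heat harms the protein slightly or leaves contaminants that aggregate with it. If esterase precipitates at pH 5.0, she will divide its rate by too large a mass and understate the specific activity.

Heat-enriched geranylgeranyl reductase can largely precipitate at pH 5.5, unlike its affinity-purified counterpart, but one enzyme justifies only a pilot. She should hold an aliquot for an hour at the final pH, concentration and temperature, centrifuge it, examine both fractions by SDS-PAGE, and verify hydrolysis of a known substrate. A pass clears the protocol. If the esterase sediments, she should try metal-affinity purification without heating, elute at pH 7.4, acidify only at reaction assembly, and test again.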